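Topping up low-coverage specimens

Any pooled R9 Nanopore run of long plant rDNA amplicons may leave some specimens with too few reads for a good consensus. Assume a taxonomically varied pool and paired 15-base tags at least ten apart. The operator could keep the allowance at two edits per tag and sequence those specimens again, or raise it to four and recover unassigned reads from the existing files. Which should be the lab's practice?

Sequence again. Four edits yields about three times the reads, but it mixes specimens, and mean plant consensus error can rise from around 0.2% to 2%. Neither tag spacing nor consensus calling prevents this.

1. Assign reads only when both tags match within two edits. At that setting, the consensus outvotes most read errors.
2. Filter for quality above 13 and length above 3 kb before counting, because only usable reads contribute depth.
3. Hold back specimens with fewer than 30 reads, and plan the top-up to reach at least 100. Thirty is only a working minimum.
4. Repeatedly subsample a few deep specimens and score them against independent references, since the accuracy plateau may lie near 50 reads or at several hundred or more.
5. Consider three edits only after comparing two, three and four on one run. Reads in unused tag pairs or wrong taxa reveal misassignment, while equal-depth comparisons with references reveal added error. Stay below a jump in either.
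6. Re-pool the remaining weak specimens and book another run, which adds depth without weakening assignment.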